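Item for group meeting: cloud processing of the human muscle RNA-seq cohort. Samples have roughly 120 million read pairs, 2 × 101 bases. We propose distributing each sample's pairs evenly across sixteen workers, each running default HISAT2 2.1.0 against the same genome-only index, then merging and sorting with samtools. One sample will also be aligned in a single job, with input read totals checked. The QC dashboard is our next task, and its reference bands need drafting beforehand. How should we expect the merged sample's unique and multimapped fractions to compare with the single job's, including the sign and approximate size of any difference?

Splitting should lose nothing if mates stay together, and merging and sorting won't change alignments. Provided the dashboard counts pairs rather than alignment records, independent alignment of each pair would give essentially identical fractions. Random tie breaking mostly changes which location is primary.

However, default HISAT2 doesn't treat pairs independently. It remembers splice sites discovered in earlier reads and uses them to place later ones, especially those with short overhangs. With a genome-only index, that is its only junction list. Each worker learns from about 7.5 million pairs, whereas the single job learns from 120 million, and merging cannot recover the difference.

Where does a read go when its junction is unknown? Often it is soft clipped and still counted as unique. Sometimes it lands on a processed pseudogene or fails to align. With more junctions available, some of these reads are rescued or resolved, which favours uniqueness in the single job. Others acquire competing placements, as a spliced parent gene ties with its pseudogene or a short overhang fits several junctions.

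The balance depends on which junctions the extra depth adds. Muscle libraries are dominated by abundant transcripts whose main junctions every worker will learn quickly, so most of the rescue happens in both arrangements. The single job additionally accumulates rare and spurious junctions, many in those same abundant genes, offering alternatives to reads that already had one good placement. That should tilt it towards multimapping.

I would therefore draft the bands expecting the merged sample to have a higher unique fraction and a lower multimapped fraction, by a few tenths of a percentage point up to roughly one point. I am confident of a systematic difference, moderately confident of its sign, and least sure of its size. Keep the bands provisional until your single job comparison measures the offset, since matching input totals won't test it.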